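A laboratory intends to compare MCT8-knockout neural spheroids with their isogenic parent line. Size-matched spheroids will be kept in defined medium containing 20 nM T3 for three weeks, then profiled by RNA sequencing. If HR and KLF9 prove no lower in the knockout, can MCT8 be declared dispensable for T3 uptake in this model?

The claim concerns how much of a substance enters, while the evidence concerns how cells eventually respond. A response can persist despite a reduced supply, so it cannot be assumed to measure that supply.

With chronic chemical inhibition of MCT8, brain organoids can even exceed T3-only expression levels, as they can with deiodinase inhibition. Why is unknown, and genetic loss may behave differently. Nevertheless, the laboratory risks dismissing a transporter that carries much of the hormone.

Undiminished transcripts cannot establish normal transport. The check is to measure T3 remaining 72 hours after a full medium replacement, against spheroid-free wells. Include parental spheroids given T3 with 100 µM silychristin or 30 µM iopanoic acid as references, and confirm comparable final size and apoptosis. If MCT8 matters, the knockout should deplete less T3. Finding 3,3′-T2 and 3′-T1 in parental proportions would then favour reduced entry over reduced deiodination.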